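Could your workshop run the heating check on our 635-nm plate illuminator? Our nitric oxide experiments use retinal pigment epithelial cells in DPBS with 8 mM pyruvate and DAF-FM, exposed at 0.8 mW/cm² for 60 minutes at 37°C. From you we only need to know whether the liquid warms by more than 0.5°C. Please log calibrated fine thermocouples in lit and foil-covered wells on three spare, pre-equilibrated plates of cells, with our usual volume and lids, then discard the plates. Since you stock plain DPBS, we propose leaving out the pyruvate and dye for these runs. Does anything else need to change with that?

At 0.8 mW/cm², an hour delivers about 2.9 J/cm². If all of that were absorbed and retained by liquid three millimetres deep, it would warm by a little over 2°C. Incomplete absorption and heat loss will make the real rise much smaller, but the arithmetic alone doesn't guarantee less than 0.5°C, so the measurement is worth making.

For your substitution to mislead us, the two liquids would have to absorb or shed heat differently. Pyruvate absorbs in the ultraviolet and DAF-FM in the blue-green, around 495 nm, so neither takes up appreciable light at 635 nm, even after the dye reacts. Eight millimolar pyruvate is less than a gram per litre, too little to change heat capacity, conduction or evaporation noticeably. Both ingredients matter to your nitric oxide measurements, and omitting pyruvate may alter the cells' metabolism, but a monolayer produces far too little heat for that to register, and these plates are being discarded.

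Our DPBS might also differ from yours in calcium and magnesium. That could affect attachment over an hour, but loosened cells would still sit in the beam, and the liquid would be thermally the same. The component that really could vary in red absorption is the cells' melanin, and by supplying spare plates of your own cells you have kept that in the test. Your usual volume and lids likewise preserve the thermal mass and evaporative loss.

Foil-covered wells aren't perfectly independent of their lit neighbours, since heat from the illuminator could reach both. However, we will be logging actual temperatures on pre-equilibrated plates, so shared warming would appear as a rise in both traces. Direct light absorption by a fine thermocouple immersed in liquid should be negligible at this irradiance, and three plates will show how repeatable the rise is.

Nothing else needs to change. Send the plates over, and we will run them in plain DPBS as you propose.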